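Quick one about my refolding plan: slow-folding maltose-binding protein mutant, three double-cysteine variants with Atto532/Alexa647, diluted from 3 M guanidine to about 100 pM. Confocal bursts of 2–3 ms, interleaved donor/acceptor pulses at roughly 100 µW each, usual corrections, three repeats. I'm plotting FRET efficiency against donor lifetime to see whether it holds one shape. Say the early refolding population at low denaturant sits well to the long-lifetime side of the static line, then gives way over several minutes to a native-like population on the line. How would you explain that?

Let's follow a donor excitation. It ends in a donor photon, transfer to the acceptor or loss as heat. We get efficiency from the photon counts over the whole burst, but lifetime only from the donor photons. If a molecule switches between compact and open shapes during those 2–3 ms, the open shapes supply most of the donor photons. The lifetime is then too long for the average efficiency, which puts us on the long-lifetime side of the static line. A mixture of rigid shapes would instead spread along the line.

Could the transferred energy go missing? At roughly 100 µW, Alexa647 can blink or bleach mid-burst, giving intervals of unquenched donor that mimic opening. To explain a large shift, though, that would have to affect most early bursts while sparing the native-like molecules, which carry the same dyes through the same focus and land on the line. That also argues against faulty correction factors. The acceptor could behave differently in the non-native protein, but our interleaved pulses report on it directly, so we can check its brightness, lifetime and stability within bursts. A lower-power run should leave the shift intact.

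Could two molecules contribute to one burst? At 100 pM, occupancy of a femtolitre-scale focus is roughly a tenth or less, so coincidences affect only a minority. They would not displace a whole population, and aggregation is similarly unlikely at this dilution.

We would therefore read the early population as a dynamic folding intermediate, sampling different dye separations more slowly than the nanosecond donor lifetime but within the burst duration. Over minutes, molecules cross a much larger barrier into the native fold, where the distance is essentially fixed. Agreement among the three variants would show that the flexibility extends beyond one labelled region. The plot alone doesn't give the number of shapes or their exchange rate, for which we would use photon correlation and burst variance analysis.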